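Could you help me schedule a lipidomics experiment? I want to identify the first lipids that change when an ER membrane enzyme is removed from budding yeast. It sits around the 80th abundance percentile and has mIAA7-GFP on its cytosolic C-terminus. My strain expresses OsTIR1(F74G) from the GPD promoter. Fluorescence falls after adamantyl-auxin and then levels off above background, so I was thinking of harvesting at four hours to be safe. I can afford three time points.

Rebuild the receptor cassette with the ADH1 promoter before booking the mass spectrometer. GPD, also called TDH3, is very strong, and that much receptor can leave more enzyme behind than moderate expression does. It can also degrade more beforehand, altering your untreated lipids. Waiting four hours may simply add secondary effects without clearing the remainder.

Next, run both strains together in 0.5 µM adamantyl-auxin, measuring fluorescence at 0, 15, 30, 60, 90 and 120 minutes. Subtract untagged background from everything. Each reading divided by its time-zero value gives the fraction remaining. One minus the ratio of time-zero signal to that of a tagged, receptor-free strain gives basal loss. This check matters because the GPD penalty has been seen for only a few targets and may not explain your plateau.

With ADH1, an enzyme like yours can be about 90% gone at 30 minutes and over 95% gone at 60. If your curve agrees, harvest at 0, 30 and 60 minutes with solvent controls. If over 10% persists, try the weak RNR1 promoter before considering extra receptor.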